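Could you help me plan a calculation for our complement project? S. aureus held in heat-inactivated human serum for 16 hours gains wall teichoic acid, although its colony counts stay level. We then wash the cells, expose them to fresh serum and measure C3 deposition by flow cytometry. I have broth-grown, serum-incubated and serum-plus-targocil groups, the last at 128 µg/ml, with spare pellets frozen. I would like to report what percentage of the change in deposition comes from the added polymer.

That percentage depends on how much added polymer the drug prevented, so establish this first. Targocil blocks export, but in serum it can leave D-alanylated teichoic acid elevated even at your dose. Treating that group as a complete block could make the polymer's contribution look far too small.

Repeat the incubation in one serum batch, adding separate cultures with tarocin A1 at 64 µg/ml and tunicamycin at 128 µg/ml. Both inhibit the first enzyme, TarO. Confirm unchanged viable counts. Extract teichoic acid from equal cell numbers, including your frozen pellets, quantify it on alcian blue-stained native gels, and assay D-alanine enzymatically.

For both readouts, calculate (inhibitor − broth)/(serum − broth) using matching controls. Keep treatments giving values near zero, and adjust or replace the others. Support for these doses comes from one strain background, so your measurements decide.

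Then use the C3 signals to calculate 100 × (serum − inhibitor)/(serum − broth). Attribute that share to added teichoic acid only if both TarO inhibitors agree and peptidoglycan, measured by dry weight, still accumulates normally. Tunicamycin can affect that polymer too.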